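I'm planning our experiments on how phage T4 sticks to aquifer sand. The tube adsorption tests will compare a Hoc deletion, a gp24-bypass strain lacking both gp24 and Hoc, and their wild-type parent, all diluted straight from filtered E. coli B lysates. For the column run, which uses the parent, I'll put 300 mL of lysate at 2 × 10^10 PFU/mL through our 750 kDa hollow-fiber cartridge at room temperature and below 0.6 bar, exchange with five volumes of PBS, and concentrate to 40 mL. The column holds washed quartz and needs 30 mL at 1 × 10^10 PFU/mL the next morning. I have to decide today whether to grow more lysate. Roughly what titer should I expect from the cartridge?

You are starting with 300 mL at 2 × 10^10 PFU/mL, or 6 × 10^12 infectious particles. Perfect recovery in 40 mL would give 1.5 × 10^11 PFU/mL. The column needs 3 × 10^11 altogether, so you only fall short if you lose more than 95 percent.

Passage through the membrane is an unlikely way to do that. T4 is roughly 200 nm long and more than two hundred times the nominal cutoff in mass. Shear and foaming can damage its tail fibers, but hollow fibers run at modest flow and pressure are fairly gentle. Some phage will stick to the membrane, clump with debris or remain in the tubing, and I would expect those losses to cost tens of percent.

The altered capsids might give me pause, since a head lacking gp24 need not tolerate handling as the parent does. However, those strains go straight from lysate into tubes, and only wild type meets the cartridge. Nor should the exchange cause osmotic shock, because moving gradually from ordinary broth to PBS is nothing like a sudden dilution from concentrated salt. One night with little magnesium should also be tolerable.

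The parent will reach the column with less broth and soluble bacterial material than it carries into the tubes. That could affect attachment to quartz if you later compare the two experiments numerically, but it does not threaten your supply. Even a disappointing 20 percent recovery would leave four times what the column requires.

I would expect about 1 × 10^11 PFU/mL, corresponding to roughly two-thirds recovery, and I would not grow more lysate. The titer could plausibly be half that, but I am very confident you will have enough. Use part of your final 40 mL as a PBS rinse to recover what remains in the cartridge, and plate the pooled retentate that evening so the morning's count sets your dilution.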